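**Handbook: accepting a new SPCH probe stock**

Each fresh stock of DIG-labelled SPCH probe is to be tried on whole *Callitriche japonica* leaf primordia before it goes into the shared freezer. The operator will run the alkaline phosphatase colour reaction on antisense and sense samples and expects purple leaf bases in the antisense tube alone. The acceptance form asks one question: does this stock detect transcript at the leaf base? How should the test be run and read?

A clear stain with a blank sense control shows that a region expresses a gene, even though expression may continue past the stain's edge. In these primordia, colour shows SPCH only basally, while tyramide fluorescence with clearing and confocal imaging reveals apical cells too. Claims about limits or overlap with MUTE therefore need a comparison of detection methods on matched material. This form asks only about signal at the base, so the ordinary stain answers it, whatever causes the apical difference.

1. Collect young primordia of the size normally used, because SPCH expression changes with growth.
2. Hybridize antisense and sense samples in parallel, so that the control reflects the same handling.
3. Develop both for the standard time and stop them together, so that their backgrounds are comparable.
4. Examine the bases. Additional expressing cells near the tip could not overturn a positive result here, so no fluorescence sample is needed.
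5. If the antisense bases are clearly stained and the sense bases are blank, write "SPCH detected at the base" and accept the stock.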